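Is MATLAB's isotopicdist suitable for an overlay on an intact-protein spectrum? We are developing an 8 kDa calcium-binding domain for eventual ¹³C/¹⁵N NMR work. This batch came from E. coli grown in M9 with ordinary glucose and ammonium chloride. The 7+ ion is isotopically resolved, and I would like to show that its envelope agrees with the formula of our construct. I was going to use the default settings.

Yes, go ahead with the defaults. The time to worry is when someone pushes the ¹³C and ¹⁵N abundances close to 100% and changes nothing else. Simulated protein peaks may then move by something like 15 ppm or more, although the evidence is slim and the cause unconfirmed. Your cells grew on ordinary glucose and ammonium chloride, so this protein has natural isotope abundances, which is what the function was designed for.

Enter the formula of the construct as purified, allowing for any tag remnant, removed initiator methionine or disulfide. Convert the neutral masses to your charge state with m/z = (M + 7 × 1.007276)/7. Scale the simulated and measured patterns to the same maximum, choose a similar peak width, and compare positions and heights across the envelope.

At 8 kDa the monoisotopic peak is weak, so do not assume it is the first one you can see. You have no enrichment to fit, and if the patterns disagree, the usual checks of formula, adducts and calibration apply.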